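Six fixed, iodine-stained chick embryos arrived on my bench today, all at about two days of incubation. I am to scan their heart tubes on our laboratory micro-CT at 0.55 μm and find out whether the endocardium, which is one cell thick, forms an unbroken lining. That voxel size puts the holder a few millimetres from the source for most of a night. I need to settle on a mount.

Those hours beside the source worry me most, because radiant heat can blur and buckle a lining this thin. My usual settling period won't help with heat that keeps arriving, and drift correction can't restore tissue that has changed shape. The mount needs a reflective Mylar wrap, which turns back radiant heat while absorbing few X-rays.

I'll set each embryo in just-melted cocoa butter in a 4 mm plastic straw to keep it moist and supported. A few snug layers of Mylar will cover the embryo's position, taped outside the field of view. After checking clearance through a full turn and letting everything equilibrate, I'll compare same-angle projections several minutes apart. Continued movement means more layers or more distance.

The butter is crystalline but should look uniform even at 0.55 μm, so I'll try thresholding first. Histology must confirm the lining, and I'll expect some shrinkage from preparation.

Evidence for the wrap is thin. I can check it on a spare embryo, scanning it wrapped before unwrapped, since heat damage may last.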